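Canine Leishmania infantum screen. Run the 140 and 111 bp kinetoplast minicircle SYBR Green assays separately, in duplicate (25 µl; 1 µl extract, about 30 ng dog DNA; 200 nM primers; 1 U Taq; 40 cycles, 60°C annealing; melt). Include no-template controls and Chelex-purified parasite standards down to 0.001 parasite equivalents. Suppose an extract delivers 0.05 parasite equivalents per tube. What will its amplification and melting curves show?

A twentieth of a parasite sounds like very little template, but each parasite carries roughly 10,000 minicircles. Once extraction has dispersed them, 0.05 equivalents represents roughly 500 copies. Even if only a fraction match either primer pair, chance omission of the target from a tube is unlikely.

Suppose the extract nevertheless read negative while the standards amplified and the no-template controls stayed clean. Those controls contain no dog material, so the failure would trace to something delivered with the extract. Host DNA is the obvious candidate, since it can promote mispriming, bind dye and raise background fluorescence. However, 30 ng in 25 µl is an ordinary PCR load, around 5,000 diploid dog genomes, and serious interference generally takes hundreds of nanograms or more. Primers remain in vast excess. The sample also contains fifty times more target than the lowest standard, a margin of about 5.6 cycles. A slight delay is plausible, but losing that whole margin is not.

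Carried-over inhibitors such as haem would also escape these controls. The extract is diluted 25-fold in the reaction, however, and nothing described suggests a preparation dirty enough to suppress amplification.

Both assays should therefore give clear sigmoidal amplification in both duplicates. The curves should cross threshold near the position expected for 0.05 equivalents on the standard curve, roughly five to six cycles ahead of the 0.001 standard and comfortably before cycle 40. Each melt should show one dominant peak matching the parasite standard for its 140 or 111 bp product, with little or no primer-dimer signal. The extract will read positive.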